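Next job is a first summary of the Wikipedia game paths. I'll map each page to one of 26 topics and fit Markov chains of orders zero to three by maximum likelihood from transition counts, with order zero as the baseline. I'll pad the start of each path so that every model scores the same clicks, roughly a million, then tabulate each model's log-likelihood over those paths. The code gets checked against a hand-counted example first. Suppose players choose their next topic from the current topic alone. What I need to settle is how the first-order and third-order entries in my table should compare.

The thing to consider is that you are scoring each model on the clicks used to fit it. A third-order chain can reproduce any first-order chain by ignoring the two older topics, so with your padding its maximized log-likelihood cannot be lower. It will also fit chance differences between histories, even when players have no memory.

Would a million clicks make that gain negligible? Ignoring padding states, first order has 26 × 25 = 650 free parameters, while third order has 26³ × 25 = 439,400. With well-populated counts, each unnecessary parameter adds about half a natural-log unit on average, giving roughly 220,000 in total, or 0.2 per click. Your counts average only about two per possible third-order transition, and uneven topic use will leave many histories unseen, so that estimate is rough and the gain may be considerably smaller. It should still be very large, and the hand-counted check will pass because the arithmetic is correct.

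Expect the third-order entry to be clearly higher, meaning less negative, probably by tens of thousands to a couple of hundred thousand units, even though first order is the true model. Label the table as in-sample fit and don't read that gap as memory. To choose an order, add log-likelihoods on held-out whole paths, with smoothing for unseen transitions, or compare the gap with refits to paths simulated from your first-order chain. Under your assumption, first order should beat third order on held-out paths.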